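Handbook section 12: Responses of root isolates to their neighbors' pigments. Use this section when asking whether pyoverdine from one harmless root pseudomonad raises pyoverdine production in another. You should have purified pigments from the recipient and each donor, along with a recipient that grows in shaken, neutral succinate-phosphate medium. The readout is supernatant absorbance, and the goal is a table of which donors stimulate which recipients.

Most people would first add each pigment to medium containing ferric chloride. At 2 µM, however, that salt can leave controls iron-limited and producing abundantly. A usable pigment then delivers iron and appears inhibitory even if it can induce. The choice of salt in step 3 matters most.

1. Prepare iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7. Acid-wash the glassware to remove stray iron.
2. Add pigments at 0, 1, 3 and 10 µM, including the recipient's own as a reference. They go in first to capture iron before it precipitates.
3. Freshly dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm and immediately add 2 mL per liter. This 2 µM dose can maintain repression for two days in air without a chelator. Prepare matching ferric chloride flasks to reveal the salt's influence.
4. Inoculate lightly to limit carryover, and shake for two days at room temperature.
5. Confirm that pigment-free ferrous cultures grew and made almost no pyoverdine. This behavior is established for only one strain and medium. If yours differs, find the lowest iron concentration that represses it.
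6. Read supernatants at 400 nm in a 1 cm cell. Net µM equals A400/0.019 minus the dose, since added pigment also absorbs.
7. Check that 1 µM iron alone represses. Binding is one-to-one, so this is what the lowest pigment dose leaves over. Induction at that dose then argues against mere sequestration.
8. Test directly whether each donor pigment supports the recipient's growth under iron limitation. Unusable pigments induce by starvation, and close relatives differ in what they use.
9. Where possible, include a foreign pigment that feeds a mutant lacking the recipient's own pyoverdine receptor. This controls for iron delivery.

A stronger response to the recipient's own pigment fits receptor-mediated feedback without proving it. Repression also does not show that the iron remained ferrous.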